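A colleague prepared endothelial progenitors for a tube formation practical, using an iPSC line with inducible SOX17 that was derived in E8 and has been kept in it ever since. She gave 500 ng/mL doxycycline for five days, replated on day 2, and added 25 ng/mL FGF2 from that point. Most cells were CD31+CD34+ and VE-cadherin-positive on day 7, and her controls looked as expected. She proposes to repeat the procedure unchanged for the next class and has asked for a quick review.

Her plan is sound. The main thing to check in this conversion is what the stem cells grew in beforehand. Expansion in mTeSR1 or a similar albumin-containing medium may lower the final purity, and the remedy to try is several passages in albumin-free E8 before adding doxycycline. Her line has never been grown in anything but E8, so it needs neither an adaptation period nor a comparison of media. She should repeat the procedure as written and confirm the new batch with her usual staining.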